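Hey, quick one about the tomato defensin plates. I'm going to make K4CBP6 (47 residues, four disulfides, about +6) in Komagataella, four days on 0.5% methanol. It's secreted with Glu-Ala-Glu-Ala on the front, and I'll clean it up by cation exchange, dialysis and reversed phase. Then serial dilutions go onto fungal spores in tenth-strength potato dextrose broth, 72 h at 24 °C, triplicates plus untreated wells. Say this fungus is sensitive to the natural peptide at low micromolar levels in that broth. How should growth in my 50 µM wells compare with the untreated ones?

My first question is whether the extra Glu-Ala-Glu-Ala could stop the peptide from folding. A plant defensin is held together by a compact helix and sheet with four disulfides, and the extension adds no cysteines and sits outside that core. In Komagataella, the disulfides form in the ER while the much larger secretion leader is still attached, so four residues left after its cleavage are unlikely to upset them. Secretion quality control and reversed-phase purification also favour a properly folded product.

I take the charge a little more seriously. Two glutamates bring about +6 down to about +4, which could weaken binding to the fungal surface and cost some potency. But if the natural peptide works at, say, 2 to 5 µM, the recombinant version would need to be more than roughly 10 to 25 times weaker for 50 µM to fail. A loss of a few fold seems more plausible, especially as tenth-strength broth contains few competing cations. The natural peptide's activity in that same broth also gives me little reason to suspect the medium.

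So I expect the 50 µM wells to show strong, probably complete, growth inhibition at 72 hours, with ungerminated spores or short, stunted germ tubes, while the untreated wells grow obvious mycelium. Any penalty from the extension should show up further down the dilution series as a somewhat higher minimum inhibitory concentration.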